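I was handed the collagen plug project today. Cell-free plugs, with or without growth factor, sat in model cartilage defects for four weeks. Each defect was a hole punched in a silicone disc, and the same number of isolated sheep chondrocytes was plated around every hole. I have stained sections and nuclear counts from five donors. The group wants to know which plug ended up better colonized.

Could the cell supply mislead me? It could with living cartilage, whose surface can erode over weeks and apparently release cells, making a protective treatment look worse. Labs disagree about that, so with explants I would check erosion against counts myself. But these discs are silicone, and the cells were supplied free in equal numbers. There is no articular surface to lose. I'll average counts per plug, then per donor and treatment, and report the paired difference with a confidence interval. More cells means better colonization, whether through arrival or division.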